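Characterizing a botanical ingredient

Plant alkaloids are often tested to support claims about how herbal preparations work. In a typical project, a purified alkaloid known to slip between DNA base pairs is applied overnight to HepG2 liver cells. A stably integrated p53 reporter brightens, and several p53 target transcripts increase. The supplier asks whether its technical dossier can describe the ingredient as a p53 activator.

The description is justified only if the response depends on p53. Some intercalators destabilize nucleosomes, which can lift reporter output and target transcripts together even when p53 is absent. Measure both in parental cells and a matched p53 knockout, alongside etoposide, a DNA-damaging control that spares histones and should induce only the parental reporter. Loss of the alkaloid's effect in the knockout supports the claim, while persistence reveals another route. Published experience is inconsistent, so check each compound this way. Without that comparison, record the increases and state that p53 dependence is untested.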